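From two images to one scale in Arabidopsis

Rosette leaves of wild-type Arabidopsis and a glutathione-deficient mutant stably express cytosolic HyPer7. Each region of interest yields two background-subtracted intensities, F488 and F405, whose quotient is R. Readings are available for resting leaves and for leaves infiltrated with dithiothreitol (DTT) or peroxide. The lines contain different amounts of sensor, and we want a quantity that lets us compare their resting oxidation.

Let a fraction x of the sensor be oxidised. Each intensity sums contributions from the reduced and oxidised forms, so sensor abundance cancels in R. If those pure forms have ratios Rmin and Rmax, and d is oxidised divided by reduced brightness at 405 nm, then

x = (R − Rmin)/[(R − Rmin) + d(Rmax − R)].

Omitting the brightness correction gives the operational index

I = 100 × (R − Rmin)/(Rmax − Rmin).

This gives no peroxide concentration, and a true fraction needs both d and complete endpoints.

Now substitute a measured floor m for Rmin. The derivative of I with respect to m is −100 × (Rmax − R)/(Rmax − m)², which is negative. A high floor therefore understates oxidation, and I turns negative once m exceeds R.

In living cells, m reflects the balance between sensor reduction and oxidation by peroxide. DTT can shift that balance towards oxidation in redox-altered tissue, including salicylic-acid-depleted and peroxidase-overexpressing leaves, probably by stimulating peroxide production. Separate DTT floors can thus give genotypes different errors even when their resting ratios agree. The procedure follows from this.

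1. Test the sign of R(DTT) − R(mock), using 10 mM DTT at three minutes in every group. Reject DTT unless the difference is negative. The reversal is known only from transient expression in Nicotiana benthamiana at one dose, so Arabidopsis needs this test.
2. Remove peroxide independently with cytosol-targeted ascorbate peroxidase (APX), validated against an enzyme-free control. Set Rmin from the single treatment that reproducibly lowers R most, never APX plus DTT.
3. Since APX suppresses oxidation, obtain Rmax without it, using 10 mM peroxide. Verify saturation across 0.1–10 mM and read at three minutes, before the response fades.
4. If the mutant has no valid floor, apply wild-type endpoints to both lines under matched sensor, leaf stage and settings, labelled wild-type-referenced. If maxima differ, report R relative to wild-type mock instead.
5. Calculate I. Resting means should lie between the endpoints, and differences absent from raw R implicate the references.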